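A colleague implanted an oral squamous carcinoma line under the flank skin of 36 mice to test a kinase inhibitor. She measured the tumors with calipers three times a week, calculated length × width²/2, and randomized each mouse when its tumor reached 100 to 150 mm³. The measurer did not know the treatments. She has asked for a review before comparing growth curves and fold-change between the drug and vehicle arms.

A caliper volume comes from whatever lies between the jaws, so its meaning depends on what surrounds the tumor. When a small tumor is buried in cheek muscle, the jaws span normal tissue too, and a reading near 100 mm³ can correspond to almost no tumor. Blinding and repeating the reading cannot remove that tissue. A cheek experiment therefore needs imaged baselines, for example from automated left-right comparison of CT scans, or else randomization on a fixed day with no fold-change analysis.

These cells came from an oral cancer, but they were implanted under the flank skin. There, a tumor of 100 mm³ is a distinct lump whose edges can be felt and measured through a thin layer of skin. It is not buried in muscle, so the reason for distrusting small cheek readings does not apply.

Her enrollment rule and baselines are reasonable, and she should go ahead as planned. She can plot the growth curves, divide each mouse's later volume by its enrollment volume, and compare the arms on a log scale.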